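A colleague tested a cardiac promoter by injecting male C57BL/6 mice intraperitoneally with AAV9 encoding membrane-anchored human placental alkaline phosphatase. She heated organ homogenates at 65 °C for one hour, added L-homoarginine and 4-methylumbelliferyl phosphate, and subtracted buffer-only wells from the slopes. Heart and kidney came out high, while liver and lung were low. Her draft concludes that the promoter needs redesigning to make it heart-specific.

The redesign is premature, because the kidney signal is probably endogenous. Kidneys from mice that never received vector can remain highly active after this heat step and inhibitor. Buffer wells contain no tissue, and low liver or lung values say nothing about kidney, so none of her comparisons could expose this. Reports of the background are few and leave its size unstated.

She should repeat the assay with organs from several vehicle-injected mice in the same run. After calibrating against placental phosphatase standards and normalizing to protein, she should report each organ's difference between group means with a confidence interval. She also needs histochemistry on fixed tissue from both groups, including a known positive.

Similarly high kidneys with negative staining should be dropped from the specificity comparison, with the reason given. An excess over vehicle supported by staining or reporter mRNA would establish renal expression. For now, her draft should say that the reading neither shows nor rules out expression there.

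Finally, she should confirm by qPCR that vector reached the quiet organs, and confine her conclusion to this capsid, route and dose.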